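Count every Pseudomonas colony that clears milk agar as a contributor to communal digestion, and you will miss some freeloaders. Clearing mostly takes one enzyme, whereas growth on milk protein takes two, and certain mutants leave the second to their neighbours. An assay for part of a task passes individuals that cannot finish it.

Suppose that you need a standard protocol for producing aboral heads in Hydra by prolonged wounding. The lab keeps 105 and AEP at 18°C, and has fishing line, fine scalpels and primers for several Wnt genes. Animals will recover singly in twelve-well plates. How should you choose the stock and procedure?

The primers offer a quick way to rank options, but they too examine only part of the task, and would miss a block further along. Wnt induction is the cleared agar, and a head is self-sufficient growth. You could standardise a protocol that produces nothing.

Unlike the bacterial case, the obstacle here probably involves inhibition, so the remedy includes taking tissue away: a regenerating oral end suppresses aboral heads. Strain matters too. AEP, 105 and Basel all upregulate Wnt genes, but AEP forms no ectopic heads after transverse wounds, and is expected to fail with lengthwise ones.

1. Use 105, or obtain Basel.
2. Remove head and foot, and immediately thread lengthwise.
3. After 12 hours, withdraw the line and cut off the oral half.
4. Count ectopic tentacles four days after injury, and adopt the protocol on those counts.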